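Why might adding building material produce fewer structures? Actin filaments propelled along curved paths by myosin motors assemble into rotating rings at moderate density. At high density, rings are fewer and later, probably because crowding locks filaments into straight streams. What promotes an outcome at one level can oppose it at another.

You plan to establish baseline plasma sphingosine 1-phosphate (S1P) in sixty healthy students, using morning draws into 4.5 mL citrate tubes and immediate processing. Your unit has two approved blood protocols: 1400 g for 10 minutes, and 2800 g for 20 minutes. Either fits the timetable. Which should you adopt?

The options differ in intensity, so ask whether the stronger one overshoots and brings in a competing effect. The correspondence is one of pattern only.

| Role | Actin | Blood |
|---|---|---|
| Drive | Filament density | Spin force and time |
| Benefit | Ring-forming collisions | Removal of S1P-rich platelets |
| Suspected cost | Stabilised streams | S1P release from compressed erythrocytes |

Choosing 2800 g for thoroughness could thus set the baseline a little high.

Start with 1400 g for 10 minutes, because 2000 g or more for 20 minutes can raise citrate plasma S1P slightly. This doesn't hold in every laboratory, and platelet removal varies for unexplained reasons. Run both protocols on a few donors' blood, measuring S1P and residual platelets. Only with removal confirmed should you expect 1400 g to read lower. If platelets remain plentiful, add a spin of the separated plasma at 15,000 g for 10 minutes before freezing.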